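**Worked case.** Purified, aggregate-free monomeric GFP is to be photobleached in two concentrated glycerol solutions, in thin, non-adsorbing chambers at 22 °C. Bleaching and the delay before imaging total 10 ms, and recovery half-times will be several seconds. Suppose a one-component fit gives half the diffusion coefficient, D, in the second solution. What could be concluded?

One coefficient is summarising each curve, which can mislead when a sluggish minority hides in the signal. In nuclei, a few percent of slow GFP could bleach preferentially and lower the fitted D while the fast D stayed constant. Reports of that pool conflict, so nuclear work calls for checking the residuals.

That error requires molecules with different mobilities. These samples contain one species in a uniform liquid, with nothing to stick to. The bleach and delay are also hundreds of times shorter than recovery, so treating them as instantaneous is reasonable.

Accept the one-component result, with its usual replicate uncertainty. GFP diffuses about half as fast in the second solution.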